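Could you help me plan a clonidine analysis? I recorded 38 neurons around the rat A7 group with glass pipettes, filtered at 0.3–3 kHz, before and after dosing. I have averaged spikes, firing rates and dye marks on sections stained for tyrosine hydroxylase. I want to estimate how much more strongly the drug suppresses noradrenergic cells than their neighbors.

First sort your cells by how late the trough comes relative to the first phase. With the main peak upward, divide onset-to-trough time (D3) by the time from onset to the baseline crossing after that peak (D2). Ratios above about 1.7 mark candidates, notched or not. Sorting by width would admit ordinary spikes that are simply slow throughout, blurring your drug comparison. The cutoff is provisional, so confirm a gap in your ratio histogram. Then compare suppression in candidates located among stained neurons, your putative noradrenergic group, against all remaining cells.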